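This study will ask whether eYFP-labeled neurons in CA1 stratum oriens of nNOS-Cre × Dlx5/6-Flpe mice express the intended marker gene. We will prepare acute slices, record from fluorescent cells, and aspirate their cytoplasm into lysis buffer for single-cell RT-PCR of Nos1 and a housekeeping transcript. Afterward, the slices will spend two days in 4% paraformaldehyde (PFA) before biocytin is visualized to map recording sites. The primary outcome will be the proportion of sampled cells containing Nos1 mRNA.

**Sample handling.** Two days in 4% PFA would matter if identity were judged by nNOS immunostaining. That treatment leaves only about a third of these labeled somata positive, compared with about three quarters after less than a day in 1% PFA. Here, cytoplasm is collected from living cells and never meets fixative. Later treatment of the slice cannot affect the primary outcome, and standard fixation suits biocytin detection.

**Quality control.** A sample will be included if its housekeeping transcript amplifies. Each batch will contain reactions without reverse transcriptase and mock harvests of extracellular fluid. Batches with contaminated controls will be excluded.

**Estimation.** For each mouse, we will divide Nos1-positive samples by all included samples. We will report the overall proportion with a confidence interval that accounts for clustering within animals. Because single-cell harvests can miss transcripts, negative samples will be recorded as having no detected Nos1.

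**Decision.** We will judge the label from the RT-PCR results and fix the recorded slices in 4% PFA as planned.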